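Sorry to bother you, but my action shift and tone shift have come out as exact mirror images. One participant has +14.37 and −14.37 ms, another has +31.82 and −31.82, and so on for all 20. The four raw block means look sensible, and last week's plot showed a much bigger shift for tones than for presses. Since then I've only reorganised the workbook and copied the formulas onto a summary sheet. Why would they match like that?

It's almost certainly a formula error on the new summary sheet. Real measurements wouldn't match to two decimal places in 20 people, so both columns must be drawing on the same numbers with the sign reversed. Since the block means look sensible, your data are very probably intact.

There are two likely ways for this to have happened.

1. Both formulas use the same two cells in opposite order. References can end up pointing at the wrong columns when you copy formulas or rearrange a sheet, leaving one as B2 minus C2 and the other as C2 minus B2. Point each back at its own pair of block means.
2. One shift is calculated from the other. For example, a column that flipped the sign for plotting or for total binding may now sit under the wrong heading. Replace it with a direct calculation from the means.

To tell which, take the participant with +14.37, click into each shift formula, and see which cells it uses, following any links back to the original sheet. Then work out both shifts by hand. The action shift is the mean press judgment error when a tone follows, minus the press-only baseline. The tone shift is the mean tone judgment error after a press, minus the tone-only baseline. The two calculations should have no cells in common. I'd expect the tone column to be the broken one, since 14 and 32 ms are plausible action shifts and your tone shifts were much larger last week.

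Correct the first row, fill it down, and check the last participant by hand too. The result should reproduce last week's plot. If it doesn't, compare the block means with the earlier workbook in your version history, or recalculate them from the trial files.

Remember to redo any totals, tests or figures made since the reorganisation, as they will have inherited the error.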